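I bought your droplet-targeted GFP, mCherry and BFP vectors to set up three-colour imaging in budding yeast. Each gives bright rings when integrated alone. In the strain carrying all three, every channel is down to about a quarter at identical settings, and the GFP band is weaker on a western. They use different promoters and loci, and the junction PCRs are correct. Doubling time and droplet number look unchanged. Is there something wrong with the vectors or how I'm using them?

The vectors are probably fine, since each works alone. My best bet is that the three fusions compete for the same targeting machinery and limited droplet surface, and the excess is degraded. That fits all channels falling together with normal growth. The weaker western means there is less protein, so imaging settings or FRET cannot be the whole explanation. Sharing droplets doesn't always carry a penalty, so confirm this before rebuilding.

These are the causes I would consider, in order:

1. The droplet surface or targeting machinery is saturating. Use the anchor for just one colour, or put all three on weaker, matched promoters. Weaker promoters reduce the excess but will not restore each ring to its original brightness. Different anchors may not help either, since they still share the same surface.
2. The fusions are being lost during extraction as well as displaced. Droplet proteins float, so a clearing spin can exaggerate the drop on a western. Repeat it with whole-cell TCA or alkaline extracts and a total protein loading control.
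3. Expression or copy number has fallen. Correct junctions do not reveal whether the bright single strains carry tandem copies. This is less likely to affect all three equally, but if qPCR shows a difference, compare clones with matched copy numbers.

The quickest check is to image single, double and triple strains side by side in log phase, using any intermediates you kept. A stepwise fall suggests competition. RT-qPCR for GFP then separates the causes, as unchanged mRNA with less protein points to a limit after transcription. Growing for several hours with about 0.1% oleate, emulsified with Tween 80, should also recover some signal if surface area is limiting.

For your next strain, keep one droplet reporter and use the other colours for different structures, such as Sec63 for the ER or Vph1 for the vacuole. I would give the droplets BFP, saving GFP and mCherry for scarcer targets. If you need all three on droplets, a quarter of the signal may well be usable with longer exposures. Image BFP last to limit photodamage, and check bleed-through with your single strains.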